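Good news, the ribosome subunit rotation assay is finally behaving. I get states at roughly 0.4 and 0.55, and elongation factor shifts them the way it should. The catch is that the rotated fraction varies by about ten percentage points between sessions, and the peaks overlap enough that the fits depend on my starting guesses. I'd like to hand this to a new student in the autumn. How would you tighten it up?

I'd fix the analysis first, because overlapping peaks with free parameters can produce a ten-point swing by themselves. Refit your existing sessions globally, with shared centers and widths and only the populations free. If the spread collapses, it was the fitting. If it survives, look at the sample and conditions.

1. Anchor the states with reference samples. Use deacylated P-site tRNA plus EF-G and GDPNP for rotated, and a peptidyl-tRNA analog such as N-acetyl-Phe-tRNA in the P site for nonrotated. Run both each session and constrain the fits to them.
2. Control the complex. Peptidyl-tRNA hydrolysis and variable tRNA occupancy are the likeliest biochemical causes of drift. Freeze single-use aliquots from one large batch, check peptidyl complexes with puromycin, and fix the time from thawing to imaging.
3. Standardize the conditions. Rotation is sensitive to magnesium, polyamines and temperature, so use one buffer batch, add nucleotide with equimolar magnesium, and hold the stage within about 1 °C. Use PCA/PCD or pyranose oxidase, since glucose oxidase acidifies the chamber.
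4. Sharpen the peaks. Determine background, leakage and gamma each session, and cut traces at the first bleach. If dwells span many frames, longer exposures will reduce the overlap.
5. Script trace selection and use one hidden Markov model across sessions, since timing helps separate overlapping states. Collect at least 300 molecules per condition and bootstrap by molecule, not by frame.

To locate any remaining variation, run three aliquots on one day and one on each of three other days. Scatter within a day points to sampling or handling, while extra scatter between days points to buffer, temperature or alignment. If it persists, report shifts against the same-day control. I'd only move the dyes as a last resort, since that means revalidating.

For the handover, leave a written protocol, frozen standards and an example dataset with expected results. Have the student reproduce your reference values within about five points on three days before starting anything new.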